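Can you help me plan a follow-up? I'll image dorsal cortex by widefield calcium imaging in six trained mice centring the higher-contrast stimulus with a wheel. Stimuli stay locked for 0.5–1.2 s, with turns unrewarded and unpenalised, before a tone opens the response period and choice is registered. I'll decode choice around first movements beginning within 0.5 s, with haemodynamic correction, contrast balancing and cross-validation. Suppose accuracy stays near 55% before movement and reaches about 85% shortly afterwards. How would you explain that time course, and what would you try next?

Picturing the trial as the mouse, I see the stimuli appear and, within half a second, start turning the way that usually earns a reward. Nothing moves on the screen yet, but nothing punishes me either. My forelimbs push, my posture shifts and touch signals return to cortex. Then the tone sounds and I finish the turn.

Might I change my mind while waiting? If that happened often, activity at the first movement would carry the wrong choice label. But the evidence on the screen hasn't changed, and a trained mouse has little reason to reverse. The numbers also limit the problem: if the decoder reads the first turn, 85% accuracy requires that turn to match the final choice on roughly 85% of trials or more. The same labels apply before and after onset, so occasional reversals would lower both scores somewhat without creating the jump. The wheel traces will give the actual agreement.

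I also wonder about indicator lag. Calcium fluorescence trails spiking by roughly tens of milliseconds to a hundred or so, which could shift a last-moment motor command past movement onset. That blurs the boundary, but would not hide a strong choice signal building well beforehand.

So I would take the time course at face value. Dorsal cortex carries little choice information at widefield resolution before movement, and the later 85% most likely reflects execution of the turn and its sensory feedback. Earlier signals could still lie in deeper structures, or in intermingled left- and right-preferring neurons that average out within a pixel. Next I would record with Neuropixels in secondary motor cortex, striatum and superior colliculus, aligned to first movement, and use wheel and video data to see how much late decoding movement explains. I would then briefly inactivate visual and frontal cortex between stimulus and movement onset to test which areas the choice depends on.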